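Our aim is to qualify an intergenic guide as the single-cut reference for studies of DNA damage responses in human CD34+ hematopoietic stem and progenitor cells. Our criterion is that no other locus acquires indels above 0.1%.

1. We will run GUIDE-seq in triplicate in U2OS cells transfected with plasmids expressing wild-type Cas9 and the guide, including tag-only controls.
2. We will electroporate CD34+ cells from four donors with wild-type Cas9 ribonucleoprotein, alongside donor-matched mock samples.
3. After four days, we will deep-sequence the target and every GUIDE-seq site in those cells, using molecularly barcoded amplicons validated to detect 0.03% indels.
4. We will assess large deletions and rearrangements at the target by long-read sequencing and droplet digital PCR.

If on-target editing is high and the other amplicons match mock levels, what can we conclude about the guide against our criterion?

The criterion covers every other locus, while the amplicons cover only sites nominated in U2OS cells, so my main question is what could be cut in CD34+ cells without reaching that list.

The change of delivery mostly reassures me. Plasmids keep supplying Cas9 and guide for days, giving weak sites more opportunity to be cut than a brief ribonucleoprotein pulse does. Both stages use wild-type Cas9, so I expect discovery to err toward extra candidates. The tag also enters spontaneous breaks, but the tag-only controls account for those. It does need to be captured during repair, however, and sites cut near 0.1% can escape even three replicates. The 0.03% sensitivity applies only after a site has been found.

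The plasmid may also change the guide itself. Expression from a U6 promoter often involves adding or substituting a 5′ G, which can alter activity at mismatched sites. If the synthetic guide lacks that G, the two stages test slightly different molecules. Similarly, U2OS supplies its own genome and chromatin. A donor variant that creates a PAM or removes a mismatch could produce a real target that no amount of exposure in U2OS would reveal. I think that is unlikely for any one guide, but using four donors cannot uncover it if the locus is never amplified.

Cutting also activates p53 in these progenitors, so cells with extra breaks could be underrepresented by day four. That matters for a literal claim of one cut per cell, but much less for a criterion defined by indels. High on-target editing rules out failed delivery, matched mocks account for background variants, and step 4 covers large lesions at the target that short amplicons would miss.

I would conclude with high confidence that the guide meets the criterion at all nominated sites in these donors at day four. It probably meets it elsewhere too, but that remains an inference. Provided step 4 is acceptable, I would adopt it with that stated scope, after confirming that both guide formats have the same spacer and adding the closest computationally predicted sites, including those created by human variants, to the panel.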